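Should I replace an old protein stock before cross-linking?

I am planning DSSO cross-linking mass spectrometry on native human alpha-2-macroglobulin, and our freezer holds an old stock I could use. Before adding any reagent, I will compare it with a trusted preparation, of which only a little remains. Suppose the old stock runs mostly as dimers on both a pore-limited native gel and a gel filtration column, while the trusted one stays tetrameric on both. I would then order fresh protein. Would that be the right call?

Yes, in that case you should replace it.

There is one situation in which dimers on this gel are a poor reason to throw away alpha-2-macroglobulin. After DSSO treatment, the native protein partly splits on pore-limited gels even though it elutes as a tetramer in size-exclusion chromatography (SEC). The cause is unsettled, but that material is usable.

Your supposed stock has never met DSSO, and it is mostly dimeric on the column too. The trusted preparation shows that both methods can keep a good tetramer intact. The ordinary reading therefore applies: the stock has dissociated, and cross-linking it would mainly tell you about dimers.

I would proceed as follows.

1. Make the comparison at equal protein concentrations and in the same buffer. Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4, is suitable.
2. If the outcome is as you describe, retire the old stock. Adjusting the DSSO dose will not repair the starting material.
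3. Obtain fresh protein and confirm that it is tetrameric before treatment.
4. React it at 0.42 µM with 420 µM DSSO for one hour at room temperature. Give a second aliquot only the solvent.
5. Quench both with 50 mM Tris-HCl.
6. Pass both through the column at matched concentrations and collect the treated tetramer, leaving out shoulders. This is a workable way to recover the complex, though it is not proven to improve the final data.
7. Digest that peak if the control is intact and you have enough. A dimer band that appears only after treatment need not stop you. If the treated tetramer alone is mostly lost on the column, repeat with less DSSO.

For a stock that fails both tests before any treatment, go ahead and order the replacement.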